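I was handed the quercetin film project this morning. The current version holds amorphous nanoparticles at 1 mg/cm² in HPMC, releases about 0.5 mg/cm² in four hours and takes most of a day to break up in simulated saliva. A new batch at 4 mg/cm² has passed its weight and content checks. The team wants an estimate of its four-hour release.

My instinct is to promise at least 0.5 mg/cm², but that is no floor. Drug dissolving inside a lingering gel may precipitate before escaping, leaving only a few percent released and less mass than before. Evidence for this is narrow, so I'll run both loadings together and compare mass released per area before quoting anything. If the stronger film delivers less and the medium isn't saturated, I'll recast in a faster-disintegrating matrix, starting with hydroxypropyl starch. Changing plasticizer or borrowing additives that help dilute films would probably waste the week.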